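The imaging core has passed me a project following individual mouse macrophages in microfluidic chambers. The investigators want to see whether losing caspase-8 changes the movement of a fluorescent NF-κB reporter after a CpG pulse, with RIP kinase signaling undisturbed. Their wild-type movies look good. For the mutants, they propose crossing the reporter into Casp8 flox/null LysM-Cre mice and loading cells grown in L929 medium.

I could end up filming only escapers. When one excision is enough, caspase-8 may disappear while progenitors still require it, so the true knockouts would never reach my chambers. I will ask for flox/flox LysM-Cre reporter marrow, plus Cre-negative controls, and mature it for a week in 100 ng/mL recombinant M-CSF. That can supply deleted cells without necroptosis rescue, which would disturb the signaling they want preserved. Since the mechanism is conjectural and other groups' outcomes vary, I will count, PCR-test and immunoblot the mature cells before booking the microscope.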